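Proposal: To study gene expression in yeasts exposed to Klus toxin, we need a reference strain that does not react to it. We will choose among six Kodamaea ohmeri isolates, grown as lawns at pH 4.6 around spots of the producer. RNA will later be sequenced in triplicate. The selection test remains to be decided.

Review: Your baseline depends on certifying an absence, and checks with one weakness in common can certify it falsely. Antibodies from different suppliers can likewise endorse the wrong protein band, probably through a shared cross-reaction.

The customary checks here are clearing, methylene blue and viable counts. All detect harm, so a reacting but healthy reference could pass, and subtracting its expression changes would hide real ones.

This species can be negative on all three while forming a late, raised, white halo of elongated cells. Please incubate candidates well past day five, setting the endpoint with a known halo-forming pair if available. Spot a verified toxin-cured producer alongside, and compare the ratio of elongated to normal cells beside both spots and far away. Choose an isolate whose shape, as well as survival, is unchanged.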